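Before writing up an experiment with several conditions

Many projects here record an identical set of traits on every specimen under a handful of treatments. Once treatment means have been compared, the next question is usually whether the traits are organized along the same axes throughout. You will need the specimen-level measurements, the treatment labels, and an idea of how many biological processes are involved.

A hurried report might declare an axis treatment-specific because separate PCAs gave congruence of .89 rather than .95. Identical axes often score that low, even optimally rotated, because each PCA fits its own noise.

1. Standardize within treatments so that scales are comparable, and fix Q components from the biology.
2. Fit Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ to all treatments together. C forces s loading columns to match, while Bᵢ leaves Q−s free. Pooled PCA and its residuals supply starting loadings.
3. To minimize error, alternate two updates until stable. Obtain scores Fᵢ = √nᵢ·UVᵀ from the SVD Xᵢ[C, Bᵢ] = UDVᵀ, where nᵢ counts specimens. Then regress stacked data on common scores for C, and each treatment's data on specific scores for Bᵢ.
4. Run s from 0 through Q, accepting common axes while explained variance barely drops, since forcing unlike axes together is costly.
5. Repeat on simulated data with known sharing, because reliability with a handful of treatments is unknown and similar axes can pass as identical.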